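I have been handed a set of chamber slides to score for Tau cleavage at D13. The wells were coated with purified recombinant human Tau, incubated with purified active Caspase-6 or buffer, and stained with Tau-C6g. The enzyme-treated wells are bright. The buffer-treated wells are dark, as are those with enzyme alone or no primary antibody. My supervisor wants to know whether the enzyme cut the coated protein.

I will score the staining as usual and report that it supports D13 cleavage. I would distrust this antibody in paraffin brain sections, where it labels even wild-type mouse tissue that lacks its epitope. There I would need a denaturing blot with Caspase-6-digested recombinant Tau as a standard. But that false signal comes from an unidentified target in tissue, and these wells hold only purified proteins. Neither protein stains alone, and the signal appears when enzyme meets substrate. I can image all the wells at one exposure and write up the comparison.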